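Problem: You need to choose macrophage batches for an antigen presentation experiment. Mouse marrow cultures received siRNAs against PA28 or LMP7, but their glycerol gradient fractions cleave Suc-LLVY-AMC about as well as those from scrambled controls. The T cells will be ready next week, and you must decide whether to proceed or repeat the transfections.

Possible cause: The knockdowns may have worked. Even complete absence of PA28α/β can leave the gradient peak almost intact. Missing LMP7 is replaced by standard β5, and cleavage has variously been described as reduced, unchanged or increased. Nobody knows why.

Remedy: Blot every batch for both LMP7 and PA28, and select batches for the T cells by protein depletion. PA28β in unfractionated lysate is a reasonable marker, but add PA28α if that was your target, since its selective loss could be missed. Keep a depleted batch even when its peak looks normal.

Verification: Experience differs among laboratories, and the PA28 evidence is thin. Process wild-type, PA28-knockout and LMP7-knockout macrophages with your own protocol, loading equal protein. Divide each summed peak by the wild-type sum, and set an activity cutoff only if the groups separate beyond replicate scatter. A brief, partial knockdown may behave differently from a knockout.

If a later batch loses both PA28 and much of its peak, suspect a second defect that could confound presentation. Blot core α-subunits before using it.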